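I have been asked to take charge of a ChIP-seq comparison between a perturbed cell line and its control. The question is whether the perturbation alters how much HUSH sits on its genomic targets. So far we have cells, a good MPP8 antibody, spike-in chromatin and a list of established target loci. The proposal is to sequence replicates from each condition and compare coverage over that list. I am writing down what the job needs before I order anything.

An MPP8 track adds together MPP8 within HUSH and MPP8 bound independently of it. The second pool is prominent at TRIM28-bound LTR elements, some of which are also on any good HUSH target list. Their total can go up while the HUSH share goes down, and extra replicates would just make me more confident of the wrong answer.

My first requirement, then, is TASOR ChIP in every condition, because TASOR defines the complex. Its antibodies are unreliable enough that I should budget for tagging the endogenous gene. I will run MPP8 in parallel and include TRIM28.

Once I have control peaks, I will make two bins, one for sites with both subunits and one for MPP8 by itself. The latter could be a sizable minority. I must not substitute H3K9me3 for TASOR here, as plenty of targets are unmarked and plenty of marked MPP8 sites have no HUSH.

Next I will break the targets down by whether TRIM28 is present. Within that split I will track H3K9me3 and repeat family, with LINE-1s and LTRs in separate rows so that opposing shifts stay visible.

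Each row gets two numbers from normalized coverage, log2(perturbed/control) for TASOR and the same for MPP8. I will take the HUSH result from the first. Where TASOR declines and MPP8 grows, my conclusion will be complex loss plus a gain in independent binding. My MPP8-only bin provides the cross-check, since growth at its TRIM28 sites would suggest a cause beyond HUSH.

At the bench, I want immunoblots and a co-IP to distinguish failed targeting from missing or separated subunits, and LINE-1 ORF1 to see whether silencing suffers.

I cannot calculate my way around the TASOR experiment. The evidence is limited to mouse embryonic stem cells and gives no general correction. Where I find no TRIM28 and the subunits agree, MPP8 will do for follow-up work. If TASOR profiling fails, I will report MPP8 changes and say that HUSH at TRIM28 sites is still unknown.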